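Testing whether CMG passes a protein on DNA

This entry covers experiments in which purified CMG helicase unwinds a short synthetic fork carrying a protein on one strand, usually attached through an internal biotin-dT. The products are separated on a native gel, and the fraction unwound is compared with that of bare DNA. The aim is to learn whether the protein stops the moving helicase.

Load CMG onto bare DNA, then attach the roadblock, and add ATP last. A pre-bound roadblock can halve unwinding, apparently by hindering loading, which is easily mistaken for stalling.

1. Choose traptavidin or a PEG4 spacer. Streptavidin dissociates from standard biotin-dT in duplex DNA, mimicking displacement by CMG.
2. Challenge the protein-bound duplex with free biotin, without helicase, at the assay's temperature and duration. Change the attachment if loss is substantial. Single strands retain streptavidin and would falsely reassure you.
3. Label the modified strand, because bypass should release it still carrying the protein.
4. Incubate about 5 nM bare fork with 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C, so that loading is unobstructed.
5. Add excess traptavidin. Establish saturation by a pilot gel shift, starting with 5–10 minutes.
6. Add ATP to about 2.5 mM with excess free biotin to prevent rebinding. Incubate for 10 minutes at 30°C.
7. Quench with buffer containing 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor, which keeps DNA from sticking in the wells. Run a native gel without heating.
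8. Confirm that the shifted fraction is equal with and without free biotin, showing that binding preceded unwinding. Check that a leading-strand roadblock inhibits strongly.
9. Run helicase-first, roadblock-first and roadblock-free reactions together for every new geometry, since pre-binding is not always harmful. Inhibition confined to roadblock-first reactions indicates a loading defect, although the evidence is indirect.
10. Look for pauses with single-turnover time courses, adding single-stranded competitor with ATP. If there is a delay, compare melting with and without the protein, which may be stabilizing the duplex.

For long time courses, prefer covalent attachment. Pre-attached proteins preclude the order test, so give them a long linker and distance from the junction.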